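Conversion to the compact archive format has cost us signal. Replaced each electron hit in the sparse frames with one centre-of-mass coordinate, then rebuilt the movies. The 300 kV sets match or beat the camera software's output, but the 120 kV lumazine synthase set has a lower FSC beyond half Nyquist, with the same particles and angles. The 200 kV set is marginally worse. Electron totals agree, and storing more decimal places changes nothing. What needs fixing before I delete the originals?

Keep the originals, because the centre-of-mass step is probably discarding information you need. Slower electrons make more large hits, whose weak outlying charge, probably backscatter, drags the centroid from the entry point. That fits your voltage trend, and extra decimals can't help.

Change the archive to store each hit's frame number, location and pixel values, including a one-pixel border, along with the darks and gains. It stays compact and lets you recount.

When rebuilding, keep centroids for small hits, but spread each large hit's single count evenly over its pixels, excluding the border, to damp its high-frequency noise. Start with five or more pixels as large. If you must use single coordinates, take large hits' brightest pixels and flag them for downweighting at high frequencies.

Sensors differ, so test the rule and cutoff on 120 and 200 kV subsets against the camera output, using the same particles and angles. If the gap remains, try an entry-point estimator trained on simulated tracks for each voltage, or retain the camera's movies. Delete only once movies rebuilt from the archive match in FSC, as your 300 kV sets already do.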